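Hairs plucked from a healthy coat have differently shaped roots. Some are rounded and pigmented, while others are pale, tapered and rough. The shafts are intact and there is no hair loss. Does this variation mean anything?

This is normal. You are seeing hairs at different stages of the growth cycle. The rounded, pigmented roots are growing (anagen) hairs, which are soft and often bend or curl when plucked. The pale, tapered, rough ones are resting (telogen) hairs, which have stopped making pigment and formed a hard, spear-shaped root.

In dogs and cats, neighbouring follicles cycle independently, so a single pluck usually contains both. The proportions vary with breed, season and body site. Resting hairs predominate in many healthy coats, whereas continuously growing coats, such as a poodle's, have mostly growing hairs. The ratio alone therefore tells you little, and with intact shafts and no hair loss there is nothing to investigate.

If you want to compare the two types clearly, grip about 20 hairs close to the skin with rubber-covered forceps and pull in the direction of growth. Lay them side by side in mineral oil, add a coverslip and examine at 4x and 10x. A gentle tug mostly collects loose resting hairs, so pluck firmly for a fair sample.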